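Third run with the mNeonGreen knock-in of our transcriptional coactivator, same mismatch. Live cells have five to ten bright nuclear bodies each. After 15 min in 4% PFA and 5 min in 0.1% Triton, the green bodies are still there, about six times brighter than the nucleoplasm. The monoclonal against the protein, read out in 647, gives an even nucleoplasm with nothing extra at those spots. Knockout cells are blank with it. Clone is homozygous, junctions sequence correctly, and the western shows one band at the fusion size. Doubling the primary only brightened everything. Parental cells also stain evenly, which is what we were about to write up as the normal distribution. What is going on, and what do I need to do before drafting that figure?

Most likely the bodies are real and the monoclonal can't see the protein inside them, either because IgG penetrates the crosslinked bodies poorly or because the epitope is buried by interactions there. The knockout proves specificity, but not that every pool is detected. Since the antibody misses bodies you know are present, even staining in parental cells can't show that they lack them. Hold off on calling that the normal distribution.

The remaining concern is that the tag creates or enlarges the bodies. Correct junctions and a single band don't exclude that, and both things could be true.

Start by staining the knock-in with an anti-mNeonGreen antibody in 647, and a labeled nanobody if you can get one. If the tag IgG also misses the bodies, access is the problem, particularly if the smaller nanobody gets in. If the tag IgG lights them up, your monoclonal's epitope is probably masked, and you need an antibody to a different region.

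In the same run, compare your protocol with 2% PFA for 10 minutes followed by 0.5% Triton for 15 minutes, and with methanol at -20°C for 10 minutes. Leave the primary on overnight. If needed, add citrate retrieval at pH 6 and 95°C for 10 minutes, imaging the green beforehand because heat will destroy it. Process knock-in, parental and knockout cells together, and check that the bodies survive each treatment.

The deciding experiment is to find a condition in which an antibody against the protein itself stains the bodies in the knock-in, since staining the tag can succeed while the protein's own epitope stays hidden. Locate the bodies in green, subtract background, and check that the body to nucleoplasm ratio in 647 tracks the green ratio. Then look at parental cells with that same antibody and protocol. If they show bodies too, that is your figure. If they stay even, suspect the tag, and compare fusion and parental protein levels by western, since stabilization can drive condensation.

If no condition works, test an independent knock-in with a different monomeric tag, preferably at the other terminus. Meanwhile, show the live and antibody images together, and state that the antibody does not report the bodies, so whether the untagged protein concentrates in them is undetermined.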